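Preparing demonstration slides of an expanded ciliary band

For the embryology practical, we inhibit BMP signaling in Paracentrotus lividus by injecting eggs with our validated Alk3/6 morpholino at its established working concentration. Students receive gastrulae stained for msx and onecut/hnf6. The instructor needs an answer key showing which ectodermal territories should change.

1. Draw the standard BMP knockdown pattern. Extra ventral expansion is a concern with high doses of smad6 mRNA, which also suppress Nodal targets. This morpholino depletes a BMP receptor and leaves ventral specification in place, so the usual prediction holds.
2. Show msx lost and onecut/hnf6 extending dorsally, because BMP no longer represses ciliary band identity there.
3. Leave the ventral territory clear of onecut/hnf6, because Nodal still represses it.
4. Accept slides with residual vegetal-most msx, since dorsal genes can persist there after successful knockdown.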